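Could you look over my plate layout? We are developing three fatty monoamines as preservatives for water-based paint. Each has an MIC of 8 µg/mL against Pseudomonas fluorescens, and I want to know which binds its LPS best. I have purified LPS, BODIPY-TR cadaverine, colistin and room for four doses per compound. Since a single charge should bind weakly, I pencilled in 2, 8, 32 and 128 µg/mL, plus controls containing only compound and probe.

Fluorescence rises when an amine pushes the probe off LPS, but only while the freed probe stays bright. Fatty amines probably also form mixed micelles with LPS, where the probe crowds together and dims again. The signal can be substantial at a quarter of the MIC, yet decline from about twice the MIC. Your two highest doses could therefore read falsely low, and controls lacking LPS could miss it.

1. Change the layout to 1, 2, 4 and 8 µg/mL.
2. Beforehand, titrate one amine to 32 µg/mL with your LPS under the final assay conditions. This window rests on limited E. coli evidence and an unproven mechanism, so your peak may lie elsewhere.
3. Lower the series if it peaks early, or extend it by doubling if responses remain small and rising.
4. Convert each reading F to 100 × (F − F0)/(Fref − F0), using LPS plus probe for F0 and adding 60 µg/mL colistin for Fref.
5. Rank at equal molarity where the curves ascend. Report drops exceeding replicate error as suspected quenching, leave them unfitted, and do not call the peak saturation.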